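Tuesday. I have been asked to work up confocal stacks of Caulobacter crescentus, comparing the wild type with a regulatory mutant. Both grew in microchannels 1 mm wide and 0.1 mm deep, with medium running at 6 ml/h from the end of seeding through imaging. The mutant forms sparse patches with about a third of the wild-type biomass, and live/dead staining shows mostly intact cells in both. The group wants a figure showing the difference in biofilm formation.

Sparse patches would worry me under gentle flow, around a millipascal of shear, where unattached cells linger and flatter a weak mutant. That calls for a faster flush before imaging. These channels are very shallow, though. Taking the viscosity of water, 6μQ/(wh²) gives about 1 Pa, a thousand times more, and that flow ran right through imaging. Loose cells would already have been swept out, so the patches are attached, and the stain supports their viability. An extra flush is unnecessary. I will quantify the stacks as usual and report reduced biofilm under these conditions.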